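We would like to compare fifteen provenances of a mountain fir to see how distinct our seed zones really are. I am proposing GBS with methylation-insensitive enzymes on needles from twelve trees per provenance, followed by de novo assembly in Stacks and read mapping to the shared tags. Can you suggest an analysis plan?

Merge loci by rerunning ustacks, with -m 1, on an artificial FASTQ of all your consensus sequences labelled by tree. The usual merger, cstacks, silently misses shared tags in some plant datasets, sometimes most of them. After filtering at 50% presence, use blastn to find groups at least 98% identical and keep one tag apiece before mapping, or they will obscure SNPs.

Your fir may be unaffected, so compare both mergers at matched settings on your deepest and most divergent samples. Unless cstacks does about as well, proceed with ustacks, screening its extras for repeats and excess heterozygosity.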